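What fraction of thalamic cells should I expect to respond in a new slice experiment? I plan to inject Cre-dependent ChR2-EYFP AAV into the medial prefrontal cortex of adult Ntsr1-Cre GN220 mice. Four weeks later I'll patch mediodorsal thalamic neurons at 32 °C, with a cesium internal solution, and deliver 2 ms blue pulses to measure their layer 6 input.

Any estimate assumes that a tool characterized in primary cortex selects the same neurons somewhere else. Yet transgene activity depends on regional context, and can shift to cells with different targets. If your opsin lands in such cells, few thalamic neurons will respond, perhaps none, and you could blame the virus or call a strong connection weak.

Be prepared for that. In prefrontal cortex, GN220 can label a modest number of layer 5a cells that project heavily to the accumbens, leaving layer 6 unlabeled. Findings vary between labs: a line listed as GN209 can give mainly layer 6 corticothalamic labeling, though founder line is an untested explanation.

Before recording, verify your colony's line and fix a few injected brains. Immunostain EYFP, count the cells, and locate them against calbindin, Ctip2 and FoxP2 counterstains. Image accumbens as well as thalamus. If layer 6 is empty, move to FoxP2-Cre and repeat the check.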